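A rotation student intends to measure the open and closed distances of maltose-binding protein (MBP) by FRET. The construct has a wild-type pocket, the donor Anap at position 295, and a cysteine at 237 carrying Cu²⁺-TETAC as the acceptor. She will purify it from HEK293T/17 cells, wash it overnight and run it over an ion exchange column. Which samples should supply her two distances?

**1. Can the washed, sugar-free sample simply be entered as open?**

No. Labeled MBP prepared this way can read closed and be indifferent to maltose, despite all that cleaning. A tightly held cellular ligand is the likely reason, though this is unproven. Entering closed protein as open would make her reference about 8 Å too short.

**2. What would justify calling it open?**

She needs to see it close. She should measure the fraction of fluorescence remaining after acceptor addition, F, with and without saturating maltose, and do the same for a construct lacking the cysteine. The corrected efficiency is E = 1 − F(cysteine)/F(control), and the distance is r = R₀(1/E − 1)^(1/6), where R₀ is the Förster distance. Maltose should increase quenching and shorten r by 8 Å or somewhat less. If it does, she keeps the wild-type pocket.

**3. What if both samples give the closed distance?**

She should introduce W340A, which weakens the pocket and gives reproducible switching. Because its apparent affinity is roughly 0.3 mM, she should take the open distance without maltose and the closed distance at 10 mM.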